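Dear student,

Picture one cell placed on the wrong branch of a family tree. People who reconstruct cell lineages sometimes lock a quickly built tree and let their model adjust only the division dates. The estimated growth rate can soar, possibly because the model, unable to move misplaced cells, squeezes divisions toward the start.

When we deny a fit the correction it needs, it makes another, and we may mistake that for biology. This brings me to your proposal.

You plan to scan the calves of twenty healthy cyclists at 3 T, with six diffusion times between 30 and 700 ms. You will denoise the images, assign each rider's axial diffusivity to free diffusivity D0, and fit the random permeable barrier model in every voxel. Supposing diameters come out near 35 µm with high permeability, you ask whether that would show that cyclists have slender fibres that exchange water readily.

D0 is your locked tree, and the membrane parameters are your adjustable dates. Axial diffusivity probably lies above the true D0, and this particular model responds with smaller diameters and greater permeability. Your analysis could thus create both findings in ordinary muscle. Nor does 35 µm earn trust by being anatomically reasonable, since randomly chosen parameters mostly give 25–100 µm.

Before concluding anything, unlock D0 where the signal can support it. Average each rider's radial diffusivity over a large region and fit all three parameters. Divide D0 by mean axial diffusivity above 50 ms, which should give around 0.9. For the maps, use your cohort's ratio times each rider's axial value, and keep the membrane time scale τ within 350–750 ms. If τ crowds the lower limit, suspect that D0 is still too high. Report diameters alongside the regional free fits, and please leave out the claim about water exchange, since your permeability will mostly follow from D0 and the τ range you chose.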